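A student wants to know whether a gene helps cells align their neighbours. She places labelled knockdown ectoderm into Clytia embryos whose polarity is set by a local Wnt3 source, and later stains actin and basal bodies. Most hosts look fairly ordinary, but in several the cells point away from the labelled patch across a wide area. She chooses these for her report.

**What must she establish before crediting the gene?**

She must show that the patches integrated. Incomplete integration can itself create an aboral pole whose influence spreads far, so choosing dramatic embryos may select surgical failures. With basal bodies hidden, she should inspect three-dimensional actin images of uncompressed embryos against ungrafted epithelium. A bulge, a rosette or a smooth rim of elongated cells sends a graft to separate analysis. She should report how often this happens in knockdowns and matched controls.

**Would reversed cells behind a patch settle the matter?**

No, because both explanations predict them. A false pole organises cells radially, while Strabismus or Flamingo depletion reverses the aboral side and leaves oral and lateral neighbours normal. She needs centroid-to-basal-body directions on every side, plus the distance to the Wnt3 source, whose proximity can hide reversal.

**How can she check her reading?**

These signatures have little replication, and her gene may differ. She should inject morpholino and tracer into one blastomere at about the 16-cell stage and see whether the effect persists in flat tissue.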